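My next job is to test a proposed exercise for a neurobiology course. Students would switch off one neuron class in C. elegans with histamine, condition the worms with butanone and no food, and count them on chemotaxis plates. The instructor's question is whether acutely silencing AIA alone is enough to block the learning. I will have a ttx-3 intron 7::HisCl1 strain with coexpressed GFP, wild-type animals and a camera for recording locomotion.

The word "alone" settles my choice of strain. Restricted AIA lines cause trouble when their normal learning is read as showing that AIA plays no part. To ask about any contribution, I would want the broad gcy-28d line and an AIA knockdown. Here I am asking whether one confined, acute manipulation suffices, and silencing several other neurons would not answer that. The strain on offer is the right one.

First I will look at the GFP to confirm where the transgene is expressed.

Next I must verify silencing. Worms reverse more when AIA is inactive, so I will film the strain with and without histamine and count reversals per minute, treating wild type identically. An increase specific to the transgenic animals would suggest that the channel is working, without proving that AIA is completely silent. If they barely respond, my first move will be to try stronger expression and film again.

Then comes conditioning, for 90 minutes off food. Each genotype gets four treatments: 1 mM butanone, 10 mM histamine, both together, and buffer only. I will wash the animals, run chemotaxis without histamine, and repeat on separate days with the plate labels coded.

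For every plate I will subtract the count at the control spot from the count at the odor and divide by the total. Learning is the drop in that index relative to the matching no-odor group. Before comparing anything, I need ordinary learning without the drug and ordinary attraction after the drug by itself.

With this driver I expect learning to survive. If it does and reversals rise, I will tell the instructor that acute AIA-only silencing, at the strength this line achieves, does not block learning, and suggest building the exercise around reversals. If histamine does block learning with clean controls, I will approve the exercise as proposed.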